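The aim is to deplete certain immune cells in macaques for months, using a gene therapy that makes an antibody. Experience with HIV antibodies predicts rapid rejection, yet a simple mouse–macaque hybrid can last. Evidence is thin, but possibly the HIV antibodies mislead because they are so heavily mutated. My takeaway is that a forecast inherits the peculiarities of the cases behind it.

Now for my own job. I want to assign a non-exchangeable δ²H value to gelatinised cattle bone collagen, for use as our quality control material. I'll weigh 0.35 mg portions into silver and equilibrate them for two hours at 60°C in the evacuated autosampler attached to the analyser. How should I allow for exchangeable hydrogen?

I could look up a fraction, but that too would carry its origins with it. The familiar 17–25% is my HIV antibody: it comes mostly from offline equilibration, where re-adsorbed moisture may inflate it. Online, collagen can show only about 6%. Assuming 20% would then put collagen near 0‰, equilibrated with −250‰ water, about 44‰ too high.

Even halving the old range for mild conditions overshoots. Since laboratories report mixed results, I'll measure the fraction, equilibrating paired aliquots with waters 1050‰ apart. I expect a separation near 60–65‰, and will divide whatever I get by the water gap times my stated fractionation factor.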